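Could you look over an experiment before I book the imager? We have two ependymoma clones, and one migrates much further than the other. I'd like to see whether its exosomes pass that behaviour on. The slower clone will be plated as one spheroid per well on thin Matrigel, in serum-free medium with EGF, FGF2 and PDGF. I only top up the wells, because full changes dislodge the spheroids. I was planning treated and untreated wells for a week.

The detail that stands out is that your recipients spend a week in their own conditioned medium, with three growth factors on top. Their exosomes will be present in every well, including the controls. If that already saturates migration, an active donor preparation will look useless. I would turn down their secretion and attempt a rescue in this first run.

1. **Establish the dose.** Titrate GW4869 in the slower clone, trying 10–20 µM. Require good viability through day seven and a measurable drop in vesicles released per cell. A third or more of secretion may well remain. Without a drop at a tolerated dose, the experiment cannot be interpreted.

2. **Expand the plate.** Give A vehicle and plain liposomes, B vehicle and donor exosomes, C GW4869 and liposomes, and D GW4869 and donor exosomes. Equalise DMSO everywhere.

3. **Treat and image.** Harvest exosomes from untreated donors. Add 10 µg/mL by protein at plating and every 48 hours, making sure top-ups maintain the inhibitor concentration. Collect daily images and express migrated area relative to time zero.

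4. **Judge mainly by rescue.** That is D − C. Your original comparison survives as B − A, while A − C measures inhibition. Given clear inhibition, (D − C)/(A − C) is the share restored. Use independent experiments to test (D − C) − (B − A), which asks whether suppression revealed an effect.

5. **Limit the claim.** If D beats C but B matches A, the exosomes sustain migration when local supply is cut. That doesn't demonstrate transfer of the fast clone's behaviour. Add equal amounts of the slow clone's exosomes under inhibition to see whether the source matters.

6. **Check alternatives.** The approach rests on little evidence, and saturation is only a likely explanation. Measure proliferation, include a cell-free mock isolate and try leaner medium. Should the drug slow cells without rescue, use RAB27A knockdown to help separate exosome loss from other ceramide effects.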